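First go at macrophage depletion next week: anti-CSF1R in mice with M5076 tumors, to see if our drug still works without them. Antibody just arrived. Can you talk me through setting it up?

Check the tumor first, because M5076 is a histiocytic sarcoma of macrophage origin, so the antibody could slow it directly and mask a loss of drug activity. This week, stain your cells for CSF1R (CD115) using your depleting clone, with Fc block, a viability dye, an isotype and monocytes as a positive control. Repeat on an untreated tumor, since expression can change in vivo. The cells may also share F4/80 and CD11b with host macrophages, so CD45.1 hosts or labeled tumor cells will make this and your depletion check much easier.

If they're positive, compare growth in culture with antibody or isotype, though no effect there doesn't exclude one in mice. It's safer to ask the question in a CSF1R-negative model where your drug works, or knock CSF1R out of M5076 and confirm that it still grows and responds to the drug.

If they're negative, start depleting about a week before your drug, because anti-CSF1R removes macrophages gradually by blocking a survival signal. Assuming you have AFS98, a reasonable starting regimen is 300 to 400 µg i.p. three times weekly, continued throughout because they rebound. Use rat IgG2a as the isotype, dilute in sterile PBS, and keep the stock at 4°C. Check your supply now, as four weeks takes up to 5 mg per mouse.

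Use C57BL/6 mice in four groups of eight to ten: isotype plus vehicle, isotype plus drug, anti-CSF1R plus vehicle, and anti-CSF1R plus drug. For subcutaneous tumors, randomize and begin antibody when they're just palpable, so you don't disturb engraftment. Judge the drug against its matching vehicle group, since depletion alone can change growth. This won't reliably correct for direct action on the tumor.

I'd make next week a pilot with three mice each on antibody and isotype, or add those as satellites and take them when drug dosing starts. Count host macrophages per gram of tumor using CD11b, F4/80 and CD64, excluding Ly6G-positive and Ly6C-high cells. Don't rely on blood monocytes, which often persist, or CD115 staining, which the antibody can mask. Weigh the mice at each dose and watch for facial puffiness.

Expect partial depletion, so retained drug activity won't completely exclude a macrophage role. If depletion is poor, clodronate liposomes or a CSF1R inhibitor are the usual alternatives, but both could also hit M5076.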